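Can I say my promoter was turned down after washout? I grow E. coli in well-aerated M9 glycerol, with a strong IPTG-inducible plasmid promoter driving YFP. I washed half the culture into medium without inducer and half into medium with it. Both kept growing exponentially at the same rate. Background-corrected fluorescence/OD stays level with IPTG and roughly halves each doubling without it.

Fluorescence/OD reflects a balance between making fluorescent protein and diluting it through growth, so a stable reporter halves each doubling once synthesis stops. A misleading decline can arise with strongly expressed EcFbFP or PpFbFP in minimal medium, where degradation and perhaps flavin scarcity lower the signal. You are using YFP, however, which needs no flavin, is stable, and has the oxygen it requires. So yes, take the ordinary reading. Plot the logarithm of your corrected ratio against time and report that its slope is about minus the growth rate, meaning that expression has essentially stopped.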